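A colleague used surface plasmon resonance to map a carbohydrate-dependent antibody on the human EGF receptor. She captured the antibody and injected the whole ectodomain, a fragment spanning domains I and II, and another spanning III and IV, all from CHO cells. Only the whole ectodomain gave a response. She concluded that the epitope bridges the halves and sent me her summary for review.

The usual approach abandons negative fragments, but a domain can bind strongly when its larger parent does not, even from the same host. How often is unknown, so she should inject all four domains separately before claiming a bridging epitope. Any positive domain is only a lead, because its glycans may be dispensable in the whole receptor. She should remove each of its N-glycosylation sites in turn, including those bearing complex glycans, then confirm any losses by making those mutations, singly and together, in the whole ectodomain.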